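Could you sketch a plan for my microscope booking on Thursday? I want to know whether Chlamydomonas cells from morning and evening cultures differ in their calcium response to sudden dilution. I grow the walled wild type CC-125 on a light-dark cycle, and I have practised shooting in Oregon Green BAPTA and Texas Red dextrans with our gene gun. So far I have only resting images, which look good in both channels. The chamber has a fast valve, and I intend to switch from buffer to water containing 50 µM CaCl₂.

Go ahead with the strain and stimulus you have chosen. This experiment runs into trouble with wall-deficient mutants, which can stay silent on dilution even though they may respond to salt more readily than walled cells. CC-125 has its wall, so you need no replacement or additional reference strain.

1. Load both dextrans as practised, allow two hours of recovery, and pick motile cells. Keep the recovery time the same for morning and evening samples.
2. Perfuse attached cells at 3 ml/min with 5 mM HEPES, pH 7.4, containing 1 mM KCl and about 300 µM free Ca²⁺. Do not raise calcium to brighten the response, because 10 mM provokes spontaneous spikes.
3. Record both channels at 3-5 frames per second. Collect a resting stretch, switch rapidly to your water solution, and continue for at least a minute. Keep the shock this strong, since merely halving the buffer concentration is unlikely to work.
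4. Outline each cell body, leaving out the flagella, which spike independently. Divide green by red to obtain R.
5. Smooth R with a Savitzky-Golay filter of window 5 and order 2, then fit the baseline R₀ by asymmetric least squares.
6. Score an event when R/R₀ exceeds 1.03 for at least two consecutive frames. These dyes give rises of only about 6%, so a 10% cutoff would lose most. Score the resting stretches too, to estimate false positives.
7. In separate chambers, remove external Ca²⁺ with EGTA or add 10 µM ruthenium red. Either should eliminate nearly all events.

Expect roughly half to two-thirds of cells to respond, typically starting about a quarter of a minute after the switch and giving around four two-second spikes in the first minute. Compare the responding fraction and spikes per responder between morning and evening, using independent cultures as replicates.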